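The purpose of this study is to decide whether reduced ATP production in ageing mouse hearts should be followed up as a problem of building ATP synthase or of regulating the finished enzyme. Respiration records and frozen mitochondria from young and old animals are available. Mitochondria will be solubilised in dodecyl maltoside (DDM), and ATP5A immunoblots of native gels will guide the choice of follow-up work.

**Primary assay.** Assembly will be assessed by high-resolution clear-native PAGE, with all solutions free of Coomassie G-250. That dye can separate F1 from Fo during conventional blue-native analysis. If older enzyme were more susceptible, breakage would be mistaken for an age-related assembly defect. Detergent controls that retain the dye could not distinguish these explanations.

**Separation.** We will titrate DDM from 1–2.5 g per gram of protein and then fix one ratio. Samples will run on 3–12% gels at 4°C, with charge supplied by 0.05% sodium deoxycholate and 0.02% DDM in the cathode buffer. The front will stay on the gel.

**Outcome.** The semi-quantitative endpoint is holoenzyme ATP5A divided by whole-lane ATP5A. An ATP8 antibody will verify the holoenzyme near 610 kDa.

**Sensitivity check.** Because dye-induced dissociation has only been described qualitatively, we will apply no correction factor. An extract from each age group will also undergo blue-native separation.

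**Decision.** We will pursue assembly if older hearts show excess subassemblies without dye. F1 seen only with Coomassie will count as a probable artefact.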